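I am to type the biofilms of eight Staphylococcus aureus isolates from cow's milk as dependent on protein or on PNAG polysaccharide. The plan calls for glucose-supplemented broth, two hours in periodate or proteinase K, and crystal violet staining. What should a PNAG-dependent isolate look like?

I would be treating chemical attack as if it guaranteed collapse. Yet a network of damaged strands can stand as long as the strands stay continuous.

Here the strands are PNAG, whose rings periodate can open without severing the chain. That probably explains why PNAG-dependent S. epidermidis biofilms sometimes stay attached, although some labs find all theirs sensitive. For S. aureus I have only a suspicion, but such an isolate might keep its stain and be filed under protein.

So I can't promise empty periodate wells, and full ones won't exclude PNAG, whatever the protease or a positive control does. I'll check by running the PNAG-cutting enzyme dispersin B alongside, at 20 µg/ml for 30 minutes at 30°C, with buffer controls. Detachment there without detachment in periodate would confirm the miss. Anything that both enzymes remove goes down as mixed.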